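More βIII-tubulin staining around a cultured piece of retina looks, at first glance, like more axon growth. After an interrupted blood supply, however, extra glial cells migrate out, some bearing this "neuronal" protein, and only a second stain separates them reliably from axons. A marker's reputation, earned in healthy tissue, may not survive damage.

**A case to work through**

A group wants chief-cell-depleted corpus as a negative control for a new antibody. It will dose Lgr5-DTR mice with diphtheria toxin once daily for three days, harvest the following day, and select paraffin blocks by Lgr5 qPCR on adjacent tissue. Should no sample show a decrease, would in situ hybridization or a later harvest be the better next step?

Block selection also rests on one marker read after damage. Where the retina has glia, the stomach has surviving gland and isthmus cells, which probably upregulate Lgr5. Their transcripts would suggest that chief cells remain, and useful blocks would be discarded.

Neither proposal is a good remedy. Hybridization detects the survivors' transcripts as well, and chief cell markers start returning by day three. Lgr5 can remain at control levels in corpus that is almost devoid of chief cells, though this isn't seen consistently across laboratories and needs checking locally. Keep the 24-hour harvest, and stain the existing blocks with an established antibody to gastric intrinsic factor. Choose those with almost no positive cells at the gland bases, provided that vehicle controls stain well and histology confirms that the cells are gone.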